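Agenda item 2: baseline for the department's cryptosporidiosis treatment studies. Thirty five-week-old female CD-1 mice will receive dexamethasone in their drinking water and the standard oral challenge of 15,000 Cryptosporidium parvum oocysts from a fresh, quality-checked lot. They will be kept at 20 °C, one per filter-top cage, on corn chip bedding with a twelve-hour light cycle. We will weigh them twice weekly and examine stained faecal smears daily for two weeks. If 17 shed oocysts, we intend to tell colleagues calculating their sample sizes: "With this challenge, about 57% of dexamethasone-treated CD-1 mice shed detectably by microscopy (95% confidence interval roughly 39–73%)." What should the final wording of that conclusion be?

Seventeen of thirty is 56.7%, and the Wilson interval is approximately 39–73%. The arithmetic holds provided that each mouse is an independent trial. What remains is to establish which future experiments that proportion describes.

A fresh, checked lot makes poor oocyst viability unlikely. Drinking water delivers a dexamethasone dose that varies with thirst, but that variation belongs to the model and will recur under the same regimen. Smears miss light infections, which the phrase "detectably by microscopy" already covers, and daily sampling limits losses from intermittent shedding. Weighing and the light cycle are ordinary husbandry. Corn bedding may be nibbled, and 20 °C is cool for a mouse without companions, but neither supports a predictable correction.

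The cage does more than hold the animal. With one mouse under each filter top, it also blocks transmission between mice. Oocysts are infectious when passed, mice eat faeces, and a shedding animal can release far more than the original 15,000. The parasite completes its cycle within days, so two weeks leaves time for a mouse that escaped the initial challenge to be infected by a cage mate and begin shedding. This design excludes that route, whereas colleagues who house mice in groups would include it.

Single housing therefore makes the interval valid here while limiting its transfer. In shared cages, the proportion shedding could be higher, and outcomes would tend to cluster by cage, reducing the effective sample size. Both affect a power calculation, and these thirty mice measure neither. This argument does not establish whether sharing a cage would add two shedders or twelve, and a colleague choosing a sample size needs to know which. If the thirteen negatives are inherently resistant, companions would change little. If they merely fell short of a detectable infection, most could turn positive. The stated facts cannot separate these possibilities.

Here deduction has to give way to what has been found experimentally. The difference tends to be large, with roughly 90% shedding when mice live in fours, and at higher counts. That figure is thinly supported, and transmission remains only one possible cause alongside warmth and social stress. Several grouped cages challenged from the same lot would expose a gap that large.

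The conclusion should read: "With this challenge, 57% of individually housed, dexamethasone-treated CD-1 mice shed detectably by microscopy (17 of 30; 95% confidence interval 39–73%). This is likely to substantially underestimate shedding in group housing, where roughly 90% is expected in cages of four. Group-housed studies should confirm that rate in their own controls and allow for clustering by cage."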